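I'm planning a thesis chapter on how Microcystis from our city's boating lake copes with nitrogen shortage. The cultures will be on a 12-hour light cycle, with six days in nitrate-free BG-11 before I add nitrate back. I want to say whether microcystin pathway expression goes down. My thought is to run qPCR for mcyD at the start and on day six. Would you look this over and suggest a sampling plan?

The most important change is to measure the whole cluster. Under nitrogen deprivation, one cultured Microcystis strain has less microcystin per cell, but its RNA-seq counts split three ways: certain synthesis genes drop, others don't detectably change, and several tailoring and transport genes increase. Unless mcyD is validated for your isolate and treatment, it can only tell you about itself, especially if it comes back unchanged.

1. Start three independent nitrate-free cultures and three controls with nitrate, washing and handling all six alike.

2. Sample daily from day zero, always at the same point in the light period, so that daily rhythms don't get mixed up with starvation.

3. From each withdrawal, preserve RNA, count cells, measure microcystin and record an indicator of nitrogen stress, such as phycocyanin loss. Express microcystin per cell, since the two groups will grow differently.

4. Keep going after you add nitrate, until the cultures have recovered. Increases can be less than twofold and gone about two days after refeeding, whereas some genes remain depressed even once the product has rebounded. Two harvests would miss that course.

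5. Ask the facility for stranded RNA-seq libraries. Unstranded ones count antisense RNA along with the mRNA you want.

6. Compare each gene with its same-day controls and give it its own panel, with confidence intervals, beside microcystin per cell.

This means dozens of libraries, and I can't point you to any comparison showing how much you would lose with fewer genes or days. Still, your chapter is about the pathway, and two measurements of an unchecked gene can't support that claim. The full series will also show whether mcyD follows its neighbours and the product closely enough to use alone in repeat experiments under these conditions. Book the stranded sequencing, and extend your incubator reservation to cover recovery.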